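A microbiologist would naturally assume that a compound which fails at a high dose will fail at a lower one. Yet I read that plant flavonols can stop Staphylococcus aureus within a narrow range and let it grow above that, possibly because they clump or precipitate.

Similarly, a greasy antibacterial peptide in an agar well can keep the surrounding plate clear at a small dose and leave no clear zone at a large one. Nobody knows why. In both cases, piling up a water-shy substance fails to buy more activity.

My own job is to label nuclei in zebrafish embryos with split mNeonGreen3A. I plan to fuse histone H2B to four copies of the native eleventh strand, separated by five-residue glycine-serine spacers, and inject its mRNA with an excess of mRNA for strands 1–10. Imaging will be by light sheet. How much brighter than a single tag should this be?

Linking four strands piles up their hydrophobic residues, and crowded greasy surfaces often stick together and become unavailable. Copy number is my dose, and fluorescence is my inhibition. If I budget for four times the light, I may set exposures too short and lose the deeper nuclei.

The bacterial cases can't give me a number. In cultured human cells, four native copies give only about 1.3 times the signal of one, probably through self-association. I suspect a similar shortfall in fish, and injecting one-copy and four-copy constructs side by side would settle it.

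Unlike the microbiologist, I can't dilute my way out, because the copies are tied together. I'll remove the dispensable final aspartate and two methionines from every repeat, keeping residues 1–13 and the spacers. Then I'll make versions ending in one or two added aspartates, with and without tyrosine at position 12. Since single tags can hide the defect, I'll compare them as arrays beside the native array, normalised to a reference fluorophore on the same mRNA.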